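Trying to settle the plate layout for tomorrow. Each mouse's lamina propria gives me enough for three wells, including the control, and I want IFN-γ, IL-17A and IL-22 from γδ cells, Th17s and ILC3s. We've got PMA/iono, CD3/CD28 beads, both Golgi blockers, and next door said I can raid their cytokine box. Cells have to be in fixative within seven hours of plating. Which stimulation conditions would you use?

I'd use one unstimulated well, one primed with IL-23 before PMA/ionomycin, and one with IL-23 plus IL-1β from next door. PMA/ionomycin gives you IFN-γ and IL-17A from the T cells, but gut RORγt-positive γδ cells make almost no IFN-γ without priming. IL-23 brings out their IL-17A/IFN-γ double producers better than IL-12 does. The cytokines alone bring out ILC3 IL-22 and γδ IL-17A and IL-22. Skip the beads, since ILC3s can't respond to them.

Plate up to a million cells in 200 µl, with mouse IL-23 at 40 ng/ml and IL-1β at 20 ng/ml in their wells. After three hours, add monensin (GolgiStop, 1 µl/ml) to every well, and PMA at 50 ng/ml and ionomycin at 750 ng/ml to the primed well. You don't need brefeldin as well. Harvest three and a half hours later. That leaves only 30 minutes for viability dye and surface staining, so have the mixes ready. If necessary, trim the PMA step to three hours for every mouse, which may cost some signal.

Report the PMA results as IL-23-primed capacity, including for the Th17s. If the box has no IL-1β, IL-23 alone works well for ILC3s, though the γδ response will be weaker.

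PMA lowers surface CD4 and can dim CD3 and the TCR, so include CD3 and CD4 in the intracellular stain to keep T cells out of your ILC gate. Use a transcription factor buffer kit for RORγt, and make an IL-22 FMO from pooled leftovers, because ILC3s often make real IL-22 in the unstimulated well.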